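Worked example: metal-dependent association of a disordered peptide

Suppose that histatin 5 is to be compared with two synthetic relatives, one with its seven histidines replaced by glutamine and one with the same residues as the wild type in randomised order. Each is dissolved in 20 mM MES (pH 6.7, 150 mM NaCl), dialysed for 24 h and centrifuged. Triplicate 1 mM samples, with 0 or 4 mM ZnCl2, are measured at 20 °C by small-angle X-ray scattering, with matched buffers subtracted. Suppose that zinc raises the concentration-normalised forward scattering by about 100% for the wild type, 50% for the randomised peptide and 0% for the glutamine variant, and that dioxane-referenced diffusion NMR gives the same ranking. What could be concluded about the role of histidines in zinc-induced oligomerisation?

Begin with what forward scattering measures. After normalisation by concentration, it is proportional to the weight-average molar mass of the particles, for a given contrast. A 100% increase therefore means that the wild type's average mass roughly doubles, a 50% increase means that the randomised peptide's rises about 1.5-fold, and no increase means no detectable zinc-induced association. Bound zinc adds some scattering itself, but a few ions on a 3 kDa peptide would contribute a few tens of percent at most, well short of a doubling. The matching diffusion ranking independently supports the formation of larger particles.

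Might replacing seven residues, or shuffling the sequence, alter the chain's size or shape enough to explain the differences? Either change could make the chain more compact or more extended, which would affect its radius of gyration and diffusion. However, forward scattering is independent of shape, and each percentage compares a peptide with itself without zinc, so any baseline difference is already accounted for. A change of conformation cannot double the apparent mass.

The two comparisons can then be read directly. The glutamine variant lacks the imidazole groups that coordinate zinc and loses the response entirely, even though it retains the peptide's other residues. The randomised peptide retains all seven histidines and still associates, but shows only half the increase. Composition is thus enough for some association, while the native order produces more. These are population averages, so the doubling could represent dimers or a mixture of monomers and larger oligomers.

Under these conditions, histidines are required for zinc-induced oligomerisation of histatin 5, and their sequence context influences its extent. The native arrangement is not essential, but it promotes association more effectively than this randomised one, consistent with zinc bridging histidines on different chains.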